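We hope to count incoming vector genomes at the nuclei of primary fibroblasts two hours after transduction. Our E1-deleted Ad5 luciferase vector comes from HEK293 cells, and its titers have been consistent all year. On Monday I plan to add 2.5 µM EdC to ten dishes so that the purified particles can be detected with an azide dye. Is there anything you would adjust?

Replace EdC with 5-vinyl-2′-deoxyuridine (VdU), and detect it with acridine orange–6-methyl-tetrazine (AO-6MT). EdC barely labels adenoviral DNA in HEK293 cells, so those dishes would probably yield a good titer of invisible genomes. Ordinary tetrazines won't do, as they lack the intercalation that accelerates detection.

Spend Monday on a coverslip pilot, confirming that replication compartments stain above a control without VdU. Then keep 50 µM VdU on the dishes from 4 hours after infection to harvest. Stain fixed samples with fresh 50 µM AO-6MT in PBS for 4 hours at 37°C.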